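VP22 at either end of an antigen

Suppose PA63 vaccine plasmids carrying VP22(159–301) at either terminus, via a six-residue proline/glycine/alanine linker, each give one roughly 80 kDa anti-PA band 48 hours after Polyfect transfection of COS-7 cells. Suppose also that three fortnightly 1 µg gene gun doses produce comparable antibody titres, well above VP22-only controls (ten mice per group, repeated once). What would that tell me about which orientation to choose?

I'll check the sizes first. The 143 VP22 residues add roughly 16 kDa to PA63, so about 80 kDa fits an intact fusion. If the junction were splitting, I would expect an anti-PA band near 63 kDa, which is easily resolved. Cleavage would have to remove much of the fusion to hide an orientation effect, yet after 48 hours of accumulation I see only full-length protein. Mouse skin could differ from COS-7 cells, but nothing about this short linker suggests that it would.

Could the response be saturating? A microgram is roughly 10¹¹ plasmid copies, although only a small fraction reaches nuclei, and two boosts can compress early differences. I might therefore miss a twofold advantage or a faster onset. That would matter for dose sparing, but it doesn't undermine the comparison under this schedule.

I would conclude that both orientations are expressed intact and are comparably immunogenic, so I can choose whichever is easier to build and produce. The VP22-only controls show that the response depends on PA63. Whether VP22 improves that response is a separate question, which would need a PA63-only group.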